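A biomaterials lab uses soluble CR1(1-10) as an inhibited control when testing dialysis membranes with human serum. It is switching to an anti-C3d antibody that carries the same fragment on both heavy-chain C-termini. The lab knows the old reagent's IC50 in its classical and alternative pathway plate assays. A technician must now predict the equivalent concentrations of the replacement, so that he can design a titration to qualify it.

An IC50 reflects both how many inhibitory units are present and how effectively each binds. Write the per-unit improvement from tethering as a. Each fusion molecule then does the work of 2a monomers, so in molar terms:

IC50(fusion) = IC50(monomer) / (2a).

Simply halving the old concentration assumes a = 1. That is about right for classical convertases, which are built on C4b. Alternative activation, however, lays down clusters of C3b, and a molecule anchored by one CR1 can probably engage a second C3b with the other. There, a is roughly 3-6.

The technician should thus center the classical titration at half the old IC50, and the alternative titration at a sixth to a twelfth of it, extending each to both plateaus. With both reagents on one plate at equal serum dilution, he then measures 2a as the monomer's IC50 divided by the fusion's and records it for each pathway.

These factors come from one protein family, and the binding explanation is inferred. He should titrate again on the membranes before fixing a working concentration.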